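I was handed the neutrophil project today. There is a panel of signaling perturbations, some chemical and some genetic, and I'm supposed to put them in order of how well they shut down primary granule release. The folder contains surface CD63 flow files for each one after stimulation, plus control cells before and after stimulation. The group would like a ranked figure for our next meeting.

What would a halved CD63 signal tell me? It could mean partial release, or none at all, since other vesicles bring CD63 up too. The answer could change from one pathway to the next, so I can't even trust the order. I need to measure something the granules actually discharge, and myeloperoxidase (MPO) will do.

I also don't know where each sample started. Cells with disturbed kinase signaling can sit lower at rest, and I'd be crediting that as blockade.

So I'll rerun every condition as a stimulated and unstimulated pair, with cell counts and timing matched. The supernatants will go to MPO ELISA, and I'll stain the pellets for CD63, a neutrophil marker and viability. Anything toxic is out, because it would make cells leak.

My score will be 100 × (control increment − perturbed increment) / control increment, with each increment taken within its pair. I'll order the figure by MPO across at least three independent repeats. The evidence for divergence is slim, so I'll plot CD63 next to it and test any disagreements with elastase.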